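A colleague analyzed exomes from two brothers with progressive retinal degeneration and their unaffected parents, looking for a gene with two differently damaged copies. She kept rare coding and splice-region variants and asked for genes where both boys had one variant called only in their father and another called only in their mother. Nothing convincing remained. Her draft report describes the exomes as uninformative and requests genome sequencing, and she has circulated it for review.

Rerun the search on the brothers with no parental conditions before ordering anything. Retain all genes, including those without disease associations, in which both have the same two or more rare heterozygous variants. Afterward, mark each variant as called in the father, mother, both or neither. Put paternal-maternal pairs first, but keep pairs with an unassigned member.

The original query needed two successful parental calls. If each fails independently with probability m, it loses about 2m of the true pairs detected in the boys, without warning. Allowing missing genotypes would not fully repair it, since carriers can be miscalled as homozygous reference, particularly near homopolymers.

The most valuable work is therefore to open all four alignments at each unassigned variant, regardless of genotype quality. Parental reads resembling the sons' support inheritance, sparse coverage settles nothing, and the same signal in unrelated samples suggests an artifact. Reject pairs on inheritance only with support from the reads, and confirm survivors by Sanger sequencing.

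How often this recovers a diagnosis is unknown. Compare the two gene lists and explain every difference before signing the report.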